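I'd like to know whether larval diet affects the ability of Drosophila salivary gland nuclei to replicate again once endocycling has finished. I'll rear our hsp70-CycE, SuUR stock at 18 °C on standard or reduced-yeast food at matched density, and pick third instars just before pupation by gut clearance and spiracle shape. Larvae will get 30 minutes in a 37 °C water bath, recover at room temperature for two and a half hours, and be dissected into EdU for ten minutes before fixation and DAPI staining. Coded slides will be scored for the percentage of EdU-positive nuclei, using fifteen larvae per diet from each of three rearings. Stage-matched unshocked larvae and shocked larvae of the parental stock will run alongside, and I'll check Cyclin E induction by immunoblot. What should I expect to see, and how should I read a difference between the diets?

You should see few labelled secretory nuclei in unshocked larvae or shocked parental larvae, and a clear increase after Cyclin E induction. I am fairly confident of that contrast, but much less sure of any diet effect. Reduced yeast could lower competence by limiting replication proteins, or preserve it by altering when the glands shut down.

The heat pulse also stresses cells and briefly suppresses ordinary protein synthesis, potentially more so in poorly fed larvae. However, the recovery period should allow synthesis to resume, the shocked parental stock shows whether heat alone produces labelling, and the immunoblot shows whether the diets yield comparable Cyclin E. Low yeast also delays development, so late endocycles could masquerade as renewed replication. Your morphological staging reduces that risk, and unshocked larvae on each diet measure it directly.

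The SuUR mutation eases replication through normally underreplicated regions, which may alter labelling patterns, but both diets share it. Smaller, less polyploid nuclei may give dimmer EdU signals, though that should matter little for a positive-or-negative score in polytene cells. Ten minutes of labelling captures only nuclei replicating at that moment, so a lower percentage could mean slower entry as well as fewer responsive nuclei.

I would run the experiment as planned. Calculate a percentage for each larva, and compare the increase over unshocked controls between diets within each rearing, treating the three rearings as your replicates. A consistent difference with similar Cyclin E levels and quiet controls supports an effect of diet on readiness to re-enter S phase at that time point. If Cyclin E differs in the same direction, unequal induction could explain it, and if unshocked labelling differs, the diets probably shifted the end of endocycling. Similarly high labelling on both foods would mean that both retain the capacity under strong induction.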